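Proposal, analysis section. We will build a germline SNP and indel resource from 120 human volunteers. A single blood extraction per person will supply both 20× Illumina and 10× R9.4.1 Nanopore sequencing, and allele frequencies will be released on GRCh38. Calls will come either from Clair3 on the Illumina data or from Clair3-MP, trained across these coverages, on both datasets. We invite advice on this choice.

Review. Mismatched material is the obvious concern with two platforms, but sharing one extraction addresses it.

My concern is the blending of a dependable signal with a lightly sampled, less accurate one. The blend can be worse than its better ingredient, because the damage is widespread and the benefits are local. Here, Nanopore helps in some poorly mappable sequence but muddles indel alleles in repeats throughout the genome. Those mistakes would pass into the released frequencies.

I recommend the Illumina-only option. At 20× Illumina, adding 10× Nanopore can nearly double the error even with appropriate training. An overall gain takes about 20× Nanopore or more, and indels may still suffer. As other groups' findings are mixed, please add a pilot on a truth genome withheld from training, at the proposed depths. Report SNP and indel F1 separately, and adopt joint calling only if it beats Illumina alone on both.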